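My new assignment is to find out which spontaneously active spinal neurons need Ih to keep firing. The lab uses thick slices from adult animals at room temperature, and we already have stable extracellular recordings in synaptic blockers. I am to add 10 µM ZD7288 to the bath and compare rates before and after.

Block develops slowly in thick, cool tissue, and this dose can take 70–90 minutes to remove nearly all Ih. If I stopped at twenty, dependent neurons could look resistant. I will therefore apply it for 90 minutes and compare the last five with the five before application. Since evidence for that timing is slim, I will voltage-clamp a few cells at matching depth, temperature and flow, and adjust the exposure to where 1 − I(t)/I(baseline) levels off near 1. Steady firing cannot tell me that block is complete.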